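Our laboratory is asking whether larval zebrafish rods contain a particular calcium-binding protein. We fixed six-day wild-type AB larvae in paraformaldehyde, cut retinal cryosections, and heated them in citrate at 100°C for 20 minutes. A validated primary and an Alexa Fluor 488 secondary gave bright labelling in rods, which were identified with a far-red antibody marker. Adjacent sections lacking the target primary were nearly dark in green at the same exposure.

The green intensity of a rod is a sum of three contributions:

I = A + B + fR.

Here A is signal that depends on the primary, B is background including autofluorescence and stray secondary, R is the original fluorescence of any reporter, and f is the fraction left after processing.

In a rod-YFP line, one cannot assume that f is zero. Boiling that quenches GFP can spare YFP, and so can lithium borohydride, so I may be large even when A is zero. The target then belongs in another channel unless quenching is demonstrated. As outcomes vary by laboratory, anyone using such a line should image unstained sections before and after treatment against a treated non-transgenic sibling.

These larvae, however, are wild-type AB. They have no reporter, so R is zero whatever the heat does, and the sum reduces to I = A + B.

The no-primary sections estimate B, giving A = I − B. Since they are nearly dark, almost all the signal depends on the validated antibody. Keep the 488 secondary, subtract background as usual, and report the protein in rods.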